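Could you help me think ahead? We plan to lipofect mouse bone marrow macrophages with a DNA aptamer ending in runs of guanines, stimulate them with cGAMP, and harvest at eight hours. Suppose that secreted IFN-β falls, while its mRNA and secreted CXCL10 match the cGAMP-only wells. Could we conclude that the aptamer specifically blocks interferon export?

Most people would ask whether the aptamer keeps cGAMP out, but unchanged interferon mRNA would show that the stimulus had arrived.

My concern is that "specifically" rests on a single comparison protein. When cells cut protein synthesis, some messages can keep their ribosomes, and anyone watching one of those sees business as usual. If CXCL10 is such a survivor in your macrophages, you would underestimate the damage and chase an export defect for a protein that was barely made.

In human THP-1 cells, transfected G-rich DNA does shut down most translation, silencing interferon while CXCL10 escapes. For mouse cells and your aptamer this is only a suspicion, but normal CXCL10 cannot establish normal synthesis.

Given that result, measure translation directly. Include untreated cells and an equal mass of aptamer with thymines replacing the terminal guanines, and check viability. At eight hours, add 100 µg/ml cycloheximide and separate cytosolic lysates on 10–50% sucrose gradients. Lost polysomes would indicate global shutdown. Then quantify both transcripts in four fractions, each spiked equally with foreign RNA. Interferon mRNA moving lighter while CXCL10 moves heavier would indicate escape. If translation proves normal, turn to export, protein stability and assay interference.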